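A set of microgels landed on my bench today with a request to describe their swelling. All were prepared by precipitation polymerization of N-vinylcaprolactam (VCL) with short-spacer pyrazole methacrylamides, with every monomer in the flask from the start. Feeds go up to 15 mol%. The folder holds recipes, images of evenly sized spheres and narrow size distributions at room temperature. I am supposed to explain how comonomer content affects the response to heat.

I must measure what the particles contain before I predict anything. It is tempting to reason that the faster methacrylamide makes a core and VCL follows as a shell. But with hydrophobic groups so near the backbone, VCL may never join. I should be ready for around twice the intended comonomer at lower feeds and almost nothing else at 15 mol%. More pyrazoles per monomer should make it worse. Nothing in the folder settles this, since VCL-free particles can look just as good.

I will dialyze and dry each product, weigh out m grams, and record proton NMR in deuterated chloroform with a known amount of benzyl benzoate. I need a pyrazole peak above 6 ppm, away from the standard and solvent peaks.

Writing I for an integral and H for its proton count, I get comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard). If I neglect crosslinker, the remaining mass is VCL, so its moles are v = (m − nM)/139.2, with M the comonomer's molar mass. The fraction n/(n + v) belongs on my horizontal axis.

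Next I will compare hydrodynamic sizes at 20 and 50 °C, saving full ramps for samples that respond. No change and no poly(VCL) signals would mean exclusion. If size and polydispersity both climb, aggregation could be hiding a collapse. I will confirm any collapse by turbidity and by fading poly(VCL) signals in heavy water, then cool to see whether it reverses.

For replacements, I will suggest long-spacer pyrazole methacrylates. If the short spacer is essential, we can feed less or add it about three minutes after starting VCL and crosslinker. That only reduces enrichment, so NMR must guide the timing. I will also want new images, since delayed addition can alter shape.

The evidence covers few monomers and the mechanism is unproven, so I will test each product without treating 15 mol% as a fixed boundary.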